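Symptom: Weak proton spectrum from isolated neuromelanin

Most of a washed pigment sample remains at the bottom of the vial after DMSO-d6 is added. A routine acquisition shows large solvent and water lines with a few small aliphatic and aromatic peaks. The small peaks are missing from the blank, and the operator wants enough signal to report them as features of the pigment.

Weak signals are normal, since roughly 95% of the material stays undissolved. Improving sensitivity alone is insufficient, because it also brings up trace compounds released from the pellet, which no solvent blank contains.

To obtain usable signal, give about 1 mg of pigment 48 hours of very slow stirring in 0.7 mL of DMSO-d6. Skip sonication, which is unnecessary and has untested effects on the pigment. Spin down the solid and keep it. Run the clear liquid with WATERGATE suppression, around 8,000 scans at 400 MHz, and 1.5 Hz line broadening.

To decide what to report, make two checks.

1. Repeat the procedure on the retained solid two or three times, changing the solvent but no settings. This is the essential check. Dolichol should keep appearing at 1.6, 2.0 and 5.1 ppm, whereas peaks at 7.2, 5.5, 4.6 and 3.7 ppm fade away. Counting those would exaggerate the pigment's aromatic and protein signals.

2. Acquire water-suppressed DOSY, initially using a 200 ms diffusion time and 2 ms gradients at 32 strengths. Treat faster diffusion than that of the 5.1 ppm peak as a sign of possible contamination.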